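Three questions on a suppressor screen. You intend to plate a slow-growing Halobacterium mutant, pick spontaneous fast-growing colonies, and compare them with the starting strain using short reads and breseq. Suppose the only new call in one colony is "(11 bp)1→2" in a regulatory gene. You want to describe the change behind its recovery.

**How much DNA has the gene gained?** Assume a kilobase or more for now. In Halobacterium, a reported duplication of about 8–11 bp can represent an entire insertion sequence.

**Why is the literal reading unsafe?** Many elements duplicate their target on entry, and breseq can display that repeat alone. A true duplication from slippage gets identical notation.

**What should you do?** Record a probable insertion, amplify across the site with flanking primers, and compare the band with the reference length. Sanger-sequence the product and name the suppressor allele from that sequence.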